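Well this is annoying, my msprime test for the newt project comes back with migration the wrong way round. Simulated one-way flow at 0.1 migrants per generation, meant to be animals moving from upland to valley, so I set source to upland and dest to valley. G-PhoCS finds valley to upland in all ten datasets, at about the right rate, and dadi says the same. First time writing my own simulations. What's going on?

Your source and dest are reversed, and G-PhoCS and dadi are reading the data correctly. msprime works backwards in time, so those arguments describe where lineages move as you trace their ancestry. You told it that upland lineages trace back to the valley, which means animals moving from valley to upland.

For upland to valley movement, use demography.set_migration_rate(source="valley", dest="upland", rate=m), and remove the old setting.

Here m is the fraction of the receiving population replaced by immigrants each generation, so 0.1 migrants means m = 0.1 / N_valley. Recalculate it if your two populations differ in size.

Before redoing all ten, check the migration matrix with print(demography.debug()). The nonzero entry should be in the valley row and upland column. Then put one dataset through dadi to confirm the direction flips. The same backwards convention applies if you add mass migration pulses later.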